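Does more inhibitor simply give more of the same effect? In mice, ivermectin is used to quiet neurons fitted with a drug-sensitive channel. A large dose also promotes wakefulness in animals with no working channel, and the lost sleep is easily misattributed to those neurons.

In cultured cells, BAPTA-AM binds calcium to test its role in removing damaged mitochondria. A customary dose can be high enough to stall general cellular waste disposal too, inflating calcium's apparent specific role. In both cases, raising the dose changes what is being tested.

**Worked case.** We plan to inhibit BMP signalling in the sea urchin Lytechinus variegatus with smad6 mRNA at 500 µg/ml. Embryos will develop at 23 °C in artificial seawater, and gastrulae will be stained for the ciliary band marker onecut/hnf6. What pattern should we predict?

Smad6 corresponds to the drugs, and BMP's dorsal repression of the band to the process under test. The unintended casualty would be ventral repression by Nodal, which uses related Smads. If that fails too, a prediction borrowed from BMP knockdowns will underestimate the expansion.

In Paracentrotus lividus, doses below about 180 µg/ml expand onecut/hnf6 dorsally, while those above about 220 also suppress Nodal targets and spread it throughout the ectoderm. We should therefore suspect uniform ectodermal staining, although these limits may not transfer to Lytechinus. To settle it, titrate downward from 500 to about 60 µg/ml and stain for msx and early chordin. Predict dorsal expansion where only msx disappears, and expansion on both sides where chordin goes too.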